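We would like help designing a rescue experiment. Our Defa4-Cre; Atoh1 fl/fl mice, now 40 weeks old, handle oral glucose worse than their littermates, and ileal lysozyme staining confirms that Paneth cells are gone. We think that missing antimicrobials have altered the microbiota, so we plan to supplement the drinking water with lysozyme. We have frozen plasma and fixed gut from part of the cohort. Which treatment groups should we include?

Check which cells need replacing before you assign groups. At 40 weeks, this cross is likely to lack small intestinal enteroendocrine and goblet cells as well as Paneth cells, while the colon keeps its secretory lineages. Losing incretin-producing cells could impair oral glucose handling, and lysozyme would not replace them.

1. Stain proximal small intestine and ileum for chromogranin A, MUC2 and DCLK1, with each mouse's colon as a positive control. Count per crypt-villus unit against littermates. Surviving tuft cells prove little, since they can arise without Atoh1.
2. Measure GIP and GLP-1 if the plasma was suitably preserved. The spared colon can still supply GLP-1, so its presence does not validate the model.
3. If several lineages are depleted, postpone the rescue and describe the phenotype as accompanying small intestinal secretory loss.
4. Repeat glucose testing in histologically validated mice aged 6–10 weeks and in an independent Paneth ablation model. If the defect holds, give both genotypes lysozyme or vehicle.

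Evidence for this progression is slight and comes from TNF-overexpressing mice, so let your sections decide.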